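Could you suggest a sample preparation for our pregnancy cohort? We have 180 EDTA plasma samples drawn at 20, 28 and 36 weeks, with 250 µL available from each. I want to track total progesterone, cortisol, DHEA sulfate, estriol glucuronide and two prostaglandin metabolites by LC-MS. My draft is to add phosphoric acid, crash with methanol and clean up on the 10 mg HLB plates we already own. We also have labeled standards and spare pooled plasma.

Replace the phosphoric acid with a brief proteinase K treatment ahead of the crash. Much of your panel is protein-bound and can be carried down with the precipitate. That acid can actually depress recovery, whereas proteolysis tends to raise it, presumably by dismantling the binding proteins.

Start by mixing each 250 µL sample with your labeled standards at 4 °C for 5 minutes. Add 5 µL of proteinase K (20 mg/mL) and 5 µL of CaCl2 (0.25 M), then give it 15 minutes of vigorous shaking at 37 °C. This short warming should suit your panel, though you would need to check stability if you added parent prostaglandins.

Next, add 125 µL of 0.1 M ZnSO4 and 250 µL of chilled methanol. Shake for 10 minutes and centrifuge for another 10 at about 3,200 × g, both at 4 °C. Transfer 375 µL of supernatant into 225 µL of water, which leaves about 25% methanol, weak enough for HLB to retain your compounds. Load the conditioned plate, wash with water followed by 5% acetonitrile, and elute with acetonitrile, using 500 µL each time. Keep those plates, because strong anion exchange could trap your DHEA sulfate and MTBE would miss the conjugates.

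This advice rests on little independent evidence and says nothing about other acids, so try it on your pool first. At three spike concentrations, with and without digestion, divide the raw area from spiked plasma by that from an equally spiked final extract. Divide again by the fraction transferred, about 0.59, and multiply by 100. Don't normalize to the labeled standards, as that masks losses.

Stripped plasma may not mimic native binding, so look at endogenous yields from pregnant and nonpregnant donors too. Finish with a digestion time course to confirm a plateau, an enzyme-only blank and a reference plasma for accuracy.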